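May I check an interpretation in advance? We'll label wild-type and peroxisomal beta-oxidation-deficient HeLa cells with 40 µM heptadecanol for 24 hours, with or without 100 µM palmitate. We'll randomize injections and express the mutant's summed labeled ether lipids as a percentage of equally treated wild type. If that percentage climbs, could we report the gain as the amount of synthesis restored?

Both halves of your ratio are composites, and composites lose information when their parts disagree. Neuroscientists meet this when a cell fires at opposite phases of a stimulus: averaging the phases makes two sharp responses look like none.

Your parts are ether phosphatidylethanolamine (PE) and phosphatidylcholine (PC). The numerator will understate the mutant's fold recovery, while a shrinking denominator will pass for additional rescue, so the gain won't mean what you want.

Specifically, palmitate nearly normalizes mutant ether PE, leaves mutant ether PC unchanged, and markedly cuts wild-type ether PC labeling. Use PE(O-39:7) for rescue, with PC(O-37:4) reported separately as secondary. Normalize to class standards and protein, and subtract matched samples lacking heptadecanol. Then report the mutant's own PE increase and its level against both wild-type conditions.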